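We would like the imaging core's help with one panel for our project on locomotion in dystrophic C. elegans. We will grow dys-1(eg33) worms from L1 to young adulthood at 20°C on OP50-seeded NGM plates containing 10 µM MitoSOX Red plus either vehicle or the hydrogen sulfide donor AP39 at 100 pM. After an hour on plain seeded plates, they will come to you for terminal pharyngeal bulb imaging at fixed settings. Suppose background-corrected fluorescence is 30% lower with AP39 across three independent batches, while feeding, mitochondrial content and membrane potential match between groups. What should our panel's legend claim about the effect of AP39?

Both sets of worms share a strain, food, temperature, dye exposure and clearing hour, so the first thing to ask is whether AP39 could dim the bulb without changing oxidation. Worms that ate less would take in less dye, and fewer or less polarized mitochondria would accumulate less of this positively charged probe. Your matching measurements address all three possibilities. The hour on plain plates reduces gut signal in both groups, and fixed settings with background correction make the images comparable.

Could the compound interfere with the dye directly? Both carry a similar mitochondrial targeting group, but MitoSOX is supplied in a hundred-thousand-fold excess. Competition for uptake or direct quenching is therefore an implausible explanation for a 30% drop. Agreement across three independent batches also makes one odd plate an unlikely cause.

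Next comes the limitation both groups share, which the vehicle cannot reveal. Superoxide converts MitoSOX into one red product, while other oxidation reactions produce a second whose emission overlaps heavily. Ordinary imaging adds them together. A real decrease therefore supports less probe oxidation without identifying the oxidant. These products also accumulate while the worms grow, so the image reflects their history since L1 and cannot give a production rate in adulthood.

Finally, the treated worms receive the whole AP39 molecule, so the effect belongs to that compound. This comparison does not isolate sulfide release or show that oxidation explains any change in locomotion.

I would write: "AP39 (100 pM from L1) reduced background-corrected MitoSOX Red fluorescence in the terminal pharyngeal bulb of young adult dys-1(eg33) worms by 30% relative to vehicle (three independent batches), consistent with lower mitochondrial oxidant levels. Feeding, mitochondrial content and membrane potential were comparable." I am confident in that wording. Avoid calling the result a 30% reduction in superoxide.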